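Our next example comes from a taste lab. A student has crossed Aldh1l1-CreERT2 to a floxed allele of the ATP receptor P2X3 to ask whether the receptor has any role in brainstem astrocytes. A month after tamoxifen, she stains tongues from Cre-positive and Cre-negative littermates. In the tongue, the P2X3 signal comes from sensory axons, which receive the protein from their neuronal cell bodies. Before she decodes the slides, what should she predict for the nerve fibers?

The usual approach is to say that a glial driver will leave this staining alone. Its flaw appears when people stretch that to cover everything in a nerve. Tongue Schwann cells contain Aldh1l1, and this driver can reduce a floxed protein in tongue nerves. Had she been staining something made by Schwann cells, we would predict a weaker signal in the Cre-positive animals.

So ask yourselves who makes her protein. Neurons do. Deleting the gene in a Schwann cell does not remove the receptor from the axon beside it, because that axon is supplied by a different nucleus, back in the ganglion. The most signal that glial deletion can directly remove is the share that glia contribute, and here that share is essentially zero.

The ordinary prediction therefore stands, and she should expect similar P2X3 staining in both genotypes. She can image the slides at matched settings, outline the fibers with a separate neuronal marker, subtract background, and compare the groups with one average for each mouse.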